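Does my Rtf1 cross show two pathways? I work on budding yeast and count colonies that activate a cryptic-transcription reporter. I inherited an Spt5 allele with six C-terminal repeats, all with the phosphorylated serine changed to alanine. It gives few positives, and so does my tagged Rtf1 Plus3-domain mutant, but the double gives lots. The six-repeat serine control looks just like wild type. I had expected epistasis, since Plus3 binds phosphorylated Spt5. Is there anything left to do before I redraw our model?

Repeat number is part of the genotype, and reducing it can change how two other mutations interact. Budding yeast Spt5 normally has about fifteen repeats, so your double is really a triple mutant. The serine control tells you that six repeats suffice when everything else works. Even finding identical alanine phenotypes at both lengths would not tell you what happens once Rtf1 is impaired too.

Keep the model as it is until you have done the following.

1. Order a synthetic native-length array with alanine in every repeat, integrate it at SPT5, and cross in the Rtf1 mutation. This is the strain that matters most.

2. Assay eight genotypes together, covering short or native length, serine or alanine, and normal or mutant Rtf1. The short serine array with mutant Rtf1 shows whether truncation alone explains the enhancement.

3. Analyze each length separately. With little background and single-mutant frequencies a and b, independence gives a + b − ab, while epistasis gives about max(a, b). Show uncertainty across biological replicates, because your low frequencies may not separate them.

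4. Draw the model from the native array. Epistasis there, together with the known binding, supports one pathway. Synergy only with six repeats means that length buffers the combined defect. Synergy at both lengths makes separate contributions more plausible, though partly functional alleles in one pathway can do that too.

5. Put the short serine array into a sensitized background, such as a mild chromatin mutant, to look for hidden effects. Do not substitute a complete array deletion, which can behave differently.

6. Score another phenotype, and pair tagged wild-type Rtf1 with every array allele. A tag alone can mimic a double-mutant defect.

The evidence for this reversal comes from one fission yeast protein pair, and its mechanism is unsettled. Your synergy may well survive, and the native-length double will tell you.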